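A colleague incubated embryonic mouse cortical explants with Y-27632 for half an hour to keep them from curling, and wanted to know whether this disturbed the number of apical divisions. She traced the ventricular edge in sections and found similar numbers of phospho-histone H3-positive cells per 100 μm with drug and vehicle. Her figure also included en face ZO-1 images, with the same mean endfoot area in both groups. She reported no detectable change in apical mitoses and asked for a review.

The matching endfoot areas are the detail that matters. Each progenitor occupies as much ventricular surface with the inhibitor as without it, so 100 μm of traced edge samples a comparable population in both groups.

Counts per length become misleading when a treatment resizes that surface. Brief nocodazole exposure, for instance, can thin the wall and stretch its apical side by around a quarter, taking about 20% off the density without removing a cell. One then measures the fold expansion relative to vehicle and multiplies the treated density by it. Such shape responses are not consistent across laboratories, so anyone using a new preparation should check endfoot size or landmark-to-landmark length.

Her ZO-1 images already supply that check. Preventing curling changes how the surface bends, and tracing along the edge takes care of that.

No correction is needed. She should compare the densities directly, with embryos as replicates, and give the difference with its confidence interval. Her conclusion of no detectable change can stand as written.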